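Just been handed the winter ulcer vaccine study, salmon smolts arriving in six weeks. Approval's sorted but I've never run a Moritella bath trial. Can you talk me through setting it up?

Plan on a one-hour seawater bath at about 8 °C, with the dose set by a pilot. First find out whether the smolts arrive vaccinated. If not, allow roughly 500 to 600 degree days for immunity, or six to seven weeks at 12 °C.

1. Book chilled tanks with effluent disinfection now, and get a low-passage Moritella viscosa isolate with a record in bath trials. Check whether it's the classic or variant type, as cross-protection is limited.

2. Practise growing it in broth with 2% salt at 12 to 15 °C for about two days, and relate optical density to plate counts. It clumps and tolerates warmth poorly, so mix well and keep everything cold.

3. Confirm smoltification, then allow two weeks or more in seawater, cooling gradually.

4. Pilot with unvaccinated fish from the same batch, about 20 per dose, at 100,000, 500,000 and one million CFU/mL. Aim for 60 to 70% reaching your endpoint.

5. For the main trial, mix PIT-tagged vaccinates and saline controls in three tanks, typically 30 per group per tank, plus an unchallenged tank. Tag weeks ahead, because fresh wounds attract infection.

6. Stop the flow, lower the water and add the culture, which avoids netting damage. Keep oxygen above 80% saturation, plate a water sample to confirm the dose, and restore flow after the hour.

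7. Check twice daily for four to five weeks, expecting ulcers within the first two. Euthanise at your approved humane endpoints and count those fish as cases.

8. Culture kidney and ulcer margins on blood agar with 2% salt at 15 °C, looking for stringy colonies, and confirm by PCR. Score survivors' ulcers blind and allow for tank in the analysis.

If the pilot is too mild, check temperature and culture viability, then lengthen the bath. Injection is a more dependable fallback, but says less about protection against natural skin infection.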